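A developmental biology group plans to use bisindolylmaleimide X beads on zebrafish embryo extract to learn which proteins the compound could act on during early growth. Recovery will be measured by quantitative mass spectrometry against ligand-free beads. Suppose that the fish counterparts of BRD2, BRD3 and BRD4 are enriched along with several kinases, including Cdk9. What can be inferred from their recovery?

A protein exceeds background either because it holds the ligand or because something else carries it. Both routes give the same enrichment, so finding Cdk9 cannot decide between them. The direct route is real for LY294002, which binds human BRD4 and enriches all three BET proteins from HL60 extracts. Bisindolylmaleimide X gives weaker, less certain enrichment by an unproven mechanism, so for fish this reasoning is a starting point to verify.

The routes do predict different responses to competitors. Capture through a bromodomain should yield to JQ1, whereas capture through a kinase's ATP site should yield to MgATP. Divide one extract among blank beads and ligand beads with vehicle, saturating JQ1 or MgATP. For each BET protein and Cdk9, calculate:

Fraction retained = (competed − blank) / (vehicle − blank).

Direct binding is supported if JQ1 gives values near zero for the BET proteins and near one for Cdk9, and MgATP reverses that pattern. Pending those ratios, report the three as putative direct binders while allowing that they may arrive indirectly.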